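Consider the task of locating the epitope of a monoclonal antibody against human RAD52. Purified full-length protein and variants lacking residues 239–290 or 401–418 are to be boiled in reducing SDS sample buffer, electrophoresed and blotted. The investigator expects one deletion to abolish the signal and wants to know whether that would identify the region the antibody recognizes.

A hasty reading would take any blank lane for a lost epitope, when the protein might have been underloaded or poorly transferred. Those are the errors this experiment must exclude.

A different concern arises when the same variants are compared for DNA binding or annealing. RAD52 can form open and closed rings, and in untagged bacterial preparations these deletions can enrich the less active, closed form. Results differ between laboratories, so activity comparisons call for checking each preparation by cation exchange and electron microscopy. Here, however, the samples are boiled in SDS. Both kinds of ring come apart into the same polypeptide before meeting the antibody, and the preparations can be compared as they are.

1. Measure each protein's concentration and prepare equal molar amounts. Include a few dilutions of full-length protein to show the range over which the signal follows loading.
2. Heat the samples in reducing SDS buffer at 95 °C for five minutes, and run them on one gel beside size markers.
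3. Transfer to a membrane and record a reversible total-protein stain. Confirm that each variant is present near its expected size.
4. Block the membrane, incubate with the monoclonal antibody, and wash. Add a labeled secondary antibody, wash again, and image without saturating the bands.
5. Probe a duplicate blot with an antibody to the N-terminal region, which all three proteins retain. This confirms that the stained bands are RAD52.
6. Divide each monoclonal signal by the corresponding loading signal, and compare each variant with full-length protein.

A variant that transfers well but loses its signal lacks residues needed for recognition. The epitope may lie within the deletion or straddle its boundary, and overlapping peptides can narrow it down. Blot the unseparated preparations, and map the epitope to the region whose removal abolishes detection.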